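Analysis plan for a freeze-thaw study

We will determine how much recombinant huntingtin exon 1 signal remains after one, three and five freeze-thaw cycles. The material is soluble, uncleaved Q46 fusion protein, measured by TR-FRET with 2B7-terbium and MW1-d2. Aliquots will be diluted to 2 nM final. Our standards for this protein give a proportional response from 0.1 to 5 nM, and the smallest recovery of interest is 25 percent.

We will keep the 2 nM dilution and interpolate each 665/615 nm ratio from standards on the same plate. Recovery will be the treated concentration divided by that of an unfrozen aliquot, multiplied by 100.

Low nanomolar samples read as blank when TR-FRET is used to detect aggregates with MW8/MW8, which needs roughly 40 nM or more. Our assay measures soluble protein with a different pair, so that limit does not apply. A 25 percent recovery corresponds to 0.5 nM, comfortably within our proportional range, and no extra protein is needed.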